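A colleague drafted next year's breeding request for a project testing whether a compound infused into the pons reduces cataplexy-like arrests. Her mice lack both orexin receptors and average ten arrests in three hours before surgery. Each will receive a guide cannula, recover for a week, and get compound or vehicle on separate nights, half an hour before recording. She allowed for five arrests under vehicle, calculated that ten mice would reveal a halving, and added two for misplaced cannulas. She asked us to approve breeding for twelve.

The request should wait, because five vehicle arrests is probably about ten times too many. Pontine cannulation with an infusion shortly before recording can remove roughly 95% of arrests. She should budget on 0.5 per session, with most sessions empty.

For a crossover with 80% power at two-sided 5%, n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is each mouse's total expected vehicle count and R is the rate ratio. A halving from 0.5 takes about 98 mice. If 2% or 10% of arrests remain, it takes about 245 or 49, before allowing for extra session variability.

The 95% figure rests on thin evidence, so she should first request a few pilot animals and record them before surgery, after recovery without infusion, and after vehicle. If counts collapse, she must raise them before testing suppression. Longer recovery, habituation, remote infusion and palatable food are candidates, all unproven. The breeding number should then come from a negative binomial simulation using the vehicle counts she actually achieves.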